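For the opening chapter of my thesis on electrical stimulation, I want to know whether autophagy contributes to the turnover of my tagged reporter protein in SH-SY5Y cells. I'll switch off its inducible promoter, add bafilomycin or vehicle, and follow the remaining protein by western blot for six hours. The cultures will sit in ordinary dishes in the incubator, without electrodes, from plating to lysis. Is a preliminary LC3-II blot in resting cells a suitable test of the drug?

The question for any pilot is whether it represents the dishes I will draw conclusions from. I remember that electrical stimulation can push LC3-II in bafilomycin-treated SH-SY5Y cells back to about vehicle level. When a protein keeps falling in stimulated dishes despite the drug, a resting pilot is therefore not enough to argue against autophagy.

These cultures will never receive a pulse. Whatever stimulation does to the block, the drug or autophagosome formation, it cannot do it here. The resting pilot matches my experiment, so it is the right test, and stimulated or electrode-sham groups would add nothing to this chapter's question.

I'll go about it as follows.

1. I'll plate the reporter line at the density I intend to use and induce it on the usual schedule.
2. I'll switch off expression and give pilot dishes 40 nM bafilomycin or an equal amount of solvent for six hours.
3. I'll check that the cells look healthy, lyse them, and blot for LC3-II with a loading control. I want a clear rise over vehicle. If there is none, I'll sort out the stock, dose or blot before continuing.
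4. For the main experiment, I'll collect a starting sample and then matched vehicle and drug dishes at intervals, keeping the drug present until each harvest.
5. I'll express the reporter relative to its starting level and compare the two decay curves across independent repeats. Vehicle dishes need to lose a measurable amount for that comparison to be useful.

If bafilomycin slows the decay, I'll read that as lysosomal involvement. If the reporter decays just as quickly while LC3-II clearly accumulates, I'll take it as evidence against autophagy being a major route over that period. I'll set up the resting pilot this week.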